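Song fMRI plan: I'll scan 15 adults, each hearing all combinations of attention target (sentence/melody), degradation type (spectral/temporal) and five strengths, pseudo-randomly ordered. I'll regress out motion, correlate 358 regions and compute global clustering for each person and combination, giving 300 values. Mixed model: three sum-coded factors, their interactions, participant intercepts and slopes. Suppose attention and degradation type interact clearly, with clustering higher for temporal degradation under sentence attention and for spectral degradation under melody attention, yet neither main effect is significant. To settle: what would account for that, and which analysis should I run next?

Could correlated predictors be hiding the main effects? Everyone supplies all 20 combinations, so the sum-coded factors are orthogonal, and a few missing values would barely change that. I can dismiss collinearity.

I also ask whether errors in clustering cancel between conditions. Unequal frame counts or residual motion could bias it, but they would have to track these particular pairings of attention and degradation. With matched durations, pseudo-random order and motion regression, that seems a less likely explanation, and comparing retained frames and motion would check it.

The pattern itself makes sense. Sentences rely on temporal detail and melodies on spectral detail, so clustering is higher when the attended cue is damaged. Each main effect averages over two opposing differences, which can cancel.

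I read this as a crossover interaction, probably reflecting listening demand, and the absent main effects need no repair. Next I'd keep the full model and use estimated marginal means to contrast temporal with spectral degradation within each attention target, with confidence intervals and Holm correction. I expect opposite signs. Then I'd examine the three-way interaction and strength slopes to see whether the crossover widens as degradation increases.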